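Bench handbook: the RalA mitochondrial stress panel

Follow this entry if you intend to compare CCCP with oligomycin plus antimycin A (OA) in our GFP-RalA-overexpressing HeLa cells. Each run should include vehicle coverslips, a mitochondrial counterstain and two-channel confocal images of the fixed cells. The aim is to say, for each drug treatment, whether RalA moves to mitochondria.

1. Inspect every treatment and draw two-channel line profiles. CCCP puts RalA puncta beside mitochondria, where overlap gives no credit.
2. Use overlap for coincident peaks, because it detects recruitment after OA.
3. Use proximity for offset peaks, to count neighbouring signal. Median-filter, top-hat-filter and threshold both channels, then average the masks. In sliding windows, initially 64 × 64 pixels, multiply the mean nonzero value by the smaller channel-to-channel ratio. Average the nonzero scores.
4. Score vehicle identically so the values are comparable, and report increased proximity as relocalization near mitochondria.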